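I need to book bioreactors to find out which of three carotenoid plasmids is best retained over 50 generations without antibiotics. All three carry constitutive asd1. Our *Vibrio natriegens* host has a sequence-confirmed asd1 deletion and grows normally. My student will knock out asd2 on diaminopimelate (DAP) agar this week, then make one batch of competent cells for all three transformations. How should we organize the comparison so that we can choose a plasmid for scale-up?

Hold the booking, because that batch of competent cells probably cannot be made. DAP in the medium seems not to sustain *V. natriegens* once synthesis is gone, possibly because too little enters the cell. Your present strain is healthy because it retains asd2. Keep Asd activity present at every stage:

1. Introduce a curable helper expressing asd1 constitutively. It must be compatible with the editing and carotenoid plasmids and lack the guide target and deletion arms.
2. Knock out asd2 on normal salt-supplemented agar, selecting for helper and editor. Since this advice rests on failed constructions in one background, also try an empty-vector strain on DAP.
3. Amplify from outside the arms, sequence, and confirm that neither chromosomal gene remains. Cure the editor.
4. Introduce each carotenoid plasmid separately, and only afterwards cure the helper. Verify its loss, since leftover helper would let cells discard your candidate.
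5. Grow replicate antibiotic-free cultures for 50 generations. Periodically plate without antibiotics, score colonies for the plasmid and measure pigment.

Scale up the candidate that best maintains both retention and yield.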